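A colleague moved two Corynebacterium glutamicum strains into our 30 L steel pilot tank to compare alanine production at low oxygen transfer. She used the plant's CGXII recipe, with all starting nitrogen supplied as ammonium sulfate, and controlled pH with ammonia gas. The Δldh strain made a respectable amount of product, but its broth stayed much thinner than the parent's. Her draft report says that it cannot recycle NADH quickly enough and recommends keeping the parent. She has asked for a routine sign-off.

Growth curves like these come from a tank whose pH controller doubles as a nitrogen feed. The parent excretes lactate and is given ammonia in return, while Δldh makes little acid and gets little. This recipe also lacks urea, a source of both nitrogen and CO2. Under those conditions, the medium can cost Δldh about half its biomass, so I would not sign yet.

She should repeat both strains, in replicate, with and without filter-sterilised urea at 5 g/L on top of the ammonium sulfate. Stirring, airflow and fill must match, and acid should be connected because pH may rise early. She should log ammonia use, residual ammonium and by-products. Leftover ammonium would not excuse skipping urea, since the CO2 may be what helps.

Meanwhile, she can divide titre by dry biomass at one shared time. If Δldh leads and its absolute titre is useful, it stays on the shortlist. Rescue is thinly documented and may not carry over to her strain. If growth does recover, she should compare both strains in urea-containing fed-batch on titre, yield and volumetric productivity.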